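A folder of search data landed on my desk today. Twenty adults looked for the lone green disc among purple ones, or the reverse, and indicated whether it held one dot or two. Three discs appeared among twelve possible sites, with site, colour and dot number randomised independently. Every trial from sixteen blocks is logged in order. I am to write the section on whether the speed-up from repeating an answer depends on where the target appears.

My instinct is to sort trials by whether the last answer and site repeated, but that could overstate specificity. Older answers may help at other sites even when the latest one does nothing there. Even a tight zero at lag one would leave my question open.

First I need to code eight lags, before exclusions disturb the order. R_k will be +0.5 for an answer matching that k trials ago and −0.5 otherwise, with C_k doing the same for colour. P_k will say whether the current target's site then held a target, a distractor or nothing. The separation between targets is d_k.

Next I will put R_k, P_k, their interaction and C_k, for all lags, into one mixed regression of reaction time, with effects varying by person. I want switch-minus-repeat benefits and confidence intervals plotted by lag and site category.

The decisive test concerns the benefit at different sites. I will estimate it at lag one, average it over lags two to five, and test the difference. I am fixing that window now, along with 5 ms as my smallest meaningful benefit. I can say "strictly specific" only if both intervals rule out that much.

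Then I will replace the response terms with H = Σ R_k × λ^(k−1) × g(d_k), where retention λ lies between zero and one. I need three versions: g = 1 everywhere, g = 1 at zero distance and 0 otherwise, and g = exp(−d/σ). Trying only the extremes would force partial transfer into the wrong box. I will estimate λ and σ per person by maximum likelihood and compare AIC.

Finally, I will score held-out blocks, where the advantage over a no-history model might shrink by half, and overlay predicted and observed lag profiles. Even the winner could predict too much transfer early and too little later.

Support for delayed transfer is thin and its mechanism unsettled, so my section must rest on our own estimates.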